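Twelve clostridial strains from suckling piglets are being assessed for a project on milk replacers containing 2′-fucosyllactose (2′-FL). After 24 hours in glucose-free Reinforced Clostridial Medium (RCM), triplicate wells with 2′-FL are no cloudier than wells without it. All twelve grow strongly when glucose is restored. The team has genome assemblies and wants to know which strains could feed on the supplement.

**1. What can the team conclude, and what should it run next?**

Every strain is undetermined. The basal medium can hide this trait, and clostridia that gain nothing from 2′-FL in RCM can consume it in yeast-Casitone medium. Triplicates share the same bias, and glucose needs none of the additional machinery that 2′-FL requires.

The priority is to run both media together. Yeast-Casitone is YCFA without fatty acids, typically 10 g/L Casitone and 2.5 g/L yeast extract with bicarbonate, cysteine, salts, haemin and vitamins. Supply 1% 2′-FL (about 20 mM). Give each medium no-sugar, glucose and uninoculated wells, and include a known user.

**2. Which measurements settle the matter?**

Read growth for 48 hours to catch late starters. For each medium, take the area under the 2′-FL curve minus the area under the no-sugar curve, and weigh it against replicate scatter.

Whatever the growth, examine supernatants by thin-layer chromatography alongside uninoculated medium and 2′-FL, lactose and fucose standards. If lactose and fucose both accumulate as 2′-FL fades, only cleavage is shown. Fucose alone is consistent with use of the lactose portion. Confirm fermentation by comparing acetate and butyrate with the no-sugar wells.

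**3. How should negatives be followed up and the strains scored?**

Search the assemblies for an intact GH95 1,2-α-fucosidase gene, which alone proves nothing about use. Before making more media, check both for a signal peptide and for a fucosyllactose transporter, including its binding protein. GH95 with either feature favours changing the medium before blaming the enzyme. GH95 with neither does not indicate masking.

Score strains individually. A user shows substrate loss plus extra growth or fermentation in any medium, and the report should state which medium and how much. Write "use not detected", with conditions, if 2′-FL stays intact throughout while the known user consumes it.

Evidence for the medium effect is confined to one species and one sugar. These strains may remain negative, and a positive would not demonstrate use inside a piglet.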